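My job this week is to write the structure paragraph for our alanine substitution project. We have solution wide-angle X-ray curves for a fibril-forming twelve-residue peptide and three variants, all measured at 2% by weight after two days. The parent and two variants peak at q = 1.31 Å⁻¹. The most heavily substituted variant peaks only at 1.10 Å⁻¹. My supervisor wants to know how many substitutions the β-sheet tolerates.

These peaks arise when X-rays scattered from repeating planes throughout an assembly add in phase. They depend on the entire packing arrangement, so an oblique lattice can contain normally spaced β-strands yet give no 4.8 Å reflection. Counting only the curves with that peak could make me underestimate the tolerance.

From d = 2π/q, the odd variant has a 5.7 Å repeat. Small alanine side chains could let sheets stack that closely, well under the textbook 8–12 Å.

What I need most is an amide I spectrum. I'll strip out trifluoroacetate and prepare a two-day-old, 2% sample in D₂O with the same acidity and counterion. I'm looking for an intense, narrow band around 1620 cm⁻¹. I'll also request cryo-electron microscopy and small-angle scattering to check for fibrils.

If both the band and fibrils appear, I'll write that every variant forms β-sheets and this one packs differently. Stacking remains my tentative explanation until someone obtains diffraction from aligned fibrils. Without the band, I'll explore other conformations. Meanwhile, I can't claim we have reached a substitution limit.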